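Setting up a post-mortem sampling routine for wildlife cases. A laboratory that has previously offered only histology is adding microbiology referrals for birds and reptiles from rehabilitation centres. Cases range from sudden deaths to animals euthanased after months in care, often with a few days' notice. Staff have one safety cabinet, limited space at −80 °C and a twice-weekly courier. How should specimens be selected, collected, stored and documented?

I would collect a small standard set from every case, refer promptly when lesions suggest infection, and hold the rest until histology guides testing. Prioritise fresh, untreated animals and clusters of deaths, since long-stay cases often reflect infections acquired in care.

- Schedule euthanasia for courier days where welfare allows, taking blood beforehand. Chill carcasses and examine within 24 hours if possible.
- Work on one case at a time in the cabinet, disinfecting between them. Take microbiology samples first with sterile instruments, opening the gut last.
- Collect liver, spleen, lung, kidney, brain, intestine and lesion margins, plus oral and cloacal swabs. Fix matching slices in ten volumes of 10% buffered formalin.
- Keep culture tissues and bacterial transport swabs at 4 °C, ideally for under 48 hours, and ship triple packed. Book an extra courier for important cases.
- Freeze duplicate pea-sized pieces in cryovials at −80 °C for PCR or virus isolation. Review holdings three months after reporting.

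Use one accession number throughout, recording species, origin, time in care, antimicrobials, death and sampling times, photographs and freezer position. Flag reptile submissions, which may need cooler incubation.

If avian influenza or Newcastle disease is suspected, call the veterinary authority before opening the bird. Refer suspected psittacosis cases whole if your containment is inadequate.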